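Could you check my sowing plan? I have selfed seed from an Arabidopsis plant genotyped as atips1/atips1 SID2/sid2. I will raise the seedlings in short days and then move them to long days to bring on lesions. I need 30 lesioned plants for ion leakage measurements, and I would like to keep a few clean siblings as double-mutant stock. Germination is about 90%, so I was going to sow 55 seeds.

In the atips1 background, a single defective copy of SID2 is enough to prevent lesions, even though sid2 is normally recessive. Expect three clean plants for every lesioned one. Your 55 seeds would supply only about a dozen plants for ion leakage.

1. Check the heterozygotes in your chamber. Genotype a small early sowing and induce the heterozygotes beside atips1 single mutants. The evidence for dominance comes from one allele combination, and it may not hold under stronger induction. If you cannot wait, use the larger sowing below.

2. Work out the lesioned fraction as p = a/4 + b/2 + c/4. Here a, b and c are the lesion frequencies in plants with zero, one and two sid2 alleles. With reliable induction and both carrier classes clean, p is 0.25.

3. Size the family so that Np − 2√(Np(1−p)) reaches 30, which gives about 97.5% confidence. At N = 165, you expect about 41 lesioned plants, with a margin of about 11. Allowing for germination, sow 185 seeds. This is the most important change to your plan.

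4. Give the family and the single-mutant controls identical light and day length, and transfer them at the same age. Plants induced later form fewer lesions, which would confuse your scoring.

5. Compare the counts with both 3:1 and 1:3 using a chi-square test, and genotype plants of each appearance. The lesioned ones should have two functional SID2 copies. If the controls develop lesions reliably, do not dismiss the many clean siblings as escapes.

6. Choose your stock plants by PCR. Only about one clean plant in three will be homozygous for sid2. The others are heterozygous, and lesions would reappear in their offspring. Genotyping 18 clean plants should give about six double mutants, and you can test more if needed.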